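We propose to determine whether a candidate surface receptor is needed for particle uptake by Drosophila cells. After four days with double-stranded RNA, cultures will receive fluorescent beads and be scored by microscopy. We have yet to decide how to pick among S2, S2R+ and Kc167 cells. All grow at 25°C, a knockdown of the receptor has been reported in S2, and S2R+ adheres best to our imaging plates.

Reviewer's comment. Nothing here says how much receptor any candidate makes, and the earlier report could easily be accepted in place of that information. Silencing is usually documented as a fraction of control, which looks equally impressive for a plentiful transcript and a barely detectable one. Should the chosen cells lack the receptor, normal bead uptake would be misread as evidence that it has no role.

In human cells, KLF8 has a published knockdown in A549 although its mRNA is nearly absent from untreated cultures, so that model is unlikely to be informative. Whether your receptor is similarly scarce is an open question, and cheap to answer.

I recommend selecting the line from untreated samples in several RNA-seq studies on other topics. Scale the receptor to the protein-coding total and compare it with modestly expressed housekeeping genes in the same samples. Consistently less than one part per million is a rough warning level, borrowed here from human cells. Follow with qPCR on your three stocks, including positive and no-reverse-transcriptase controls, and inspect the raw Ct values. The proposal should state that RNAi begins only after expression is demonstrated.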